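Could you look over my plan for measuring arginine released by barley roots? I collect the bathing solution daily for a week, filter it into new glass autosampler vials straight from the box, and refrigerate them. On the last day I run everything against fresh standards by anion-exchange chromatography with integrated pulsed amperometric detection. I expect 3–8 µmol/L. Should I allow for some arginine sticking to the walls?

Check for added signal first. Unwashed glass gives a peak that co-elutes with barely retained arginine, adding roughly half a µmol/L when fresh and two to three after a refrigerated week. Fresh standards cannot cancel that growth, so your oldest samples would be inflated most.

Use polypropylene for samples, standards, and blanks. Those sizes rest on limited evidence, so inject pure water from each vial type, both fresh and after seven refrigerated days. Convert the peak to apparent arginine, b. At concentration C, the bias is about 100 × b/C percent, and staying below 5% requires C above 20b.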